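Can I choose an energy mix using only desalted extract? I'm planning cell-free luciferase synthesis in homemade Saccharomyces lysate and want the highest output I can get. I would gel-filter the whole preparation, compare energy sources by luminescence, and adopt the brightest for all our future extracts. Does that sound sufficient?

Each luminescence reading comes from an energy source and a lysate preparation working together, so your ranking may not transfer. In crude Pichia lysate making green fluorescent protein, fructose-1,6-bisphosphate yields about twice as much as creatine phosphate with creatine kinase, yet creatine phosphate wins in filtered lysate. Fructose-1,6-bisphosphate also works in Saccharomyces, but check whether it wins there.

Desalt half of one lysate and match the concentrations. Run both sources in both halves on one plate, in triplicate, with luciferase throughout, a few magnesium levels and no-template controls. Adopt the pairing that yields most.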